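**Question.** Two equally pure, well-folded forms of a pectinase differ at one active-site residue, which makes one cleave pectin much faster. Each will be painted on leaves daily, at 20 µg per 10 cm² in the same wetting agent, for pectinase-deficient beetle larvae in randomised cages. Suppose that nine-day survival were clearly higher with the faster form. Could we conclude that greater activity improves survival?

**Model answer.** Giving an animal an enzyme also gives it protein, and effects of the load can pass for effects of the function. Thus α-synuclein clusters in yeast with faulty lipid synthesis, but so does an inert protein sent to the same membrane. In larvae that digest leaves poorly, a little surface protein, even boiled enzyme, raises survival, probably by nourishing them. That inflates any estimate of catalysis made against buffer.

For this to bias a comparison, however, one group must be offered more accessible protein than the other. These groups get the same mass of virtually the same molecule, delivered identically. Its value as food is therefore matched, while its activity differs.

Yes, the result would support the conclusion. Compare the two groups directly, using a Cox model that accounts for cages, and report the advantage of the faster form.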